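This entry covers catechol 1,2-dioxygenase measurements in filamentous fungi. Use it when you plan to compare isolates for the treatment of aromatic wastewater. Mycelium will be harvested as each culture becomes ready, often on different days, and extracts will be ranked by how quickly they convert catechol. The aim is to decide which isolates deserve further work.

1. Assay each extract immediately, without freezing. His-tagged Acdo1p, made in its native yeast Blastobotrys raffinosifermentans, is inactivated by liquid nitrogen and loses about half its activity in a day as refrigerated lysate. Mould enzymes may behave similarly, so saving extracts for one session could distort the ranking.

2. Disrupt fresh mycelium cold, near pH 7.5, without EDTA or protease inhibitor cocktail. cOmplete EDTA-free can cost the yeast enzyme over 90% of its activity.

3. Record absorbance at 260 nm in 50 mM Tris-HCl, pH 7.5, containing 0.5 mM catechol, at 20-25°C. Avoid EDTA, nickel, zinc and polyethylene glycols, which inhibit Acdo1p.

4. Include background and known-active controls. Another species' enzyme confirms that the assay works, but cannot prove your buffer harmless.

5. Calculate U/mL as (background-corrected change per minute × assay volume) / (16.8 × path in cm × extract volume).

6. Check inhibitors or freezing, even with cryoprotectant, against fresh, untreated portions before adopting either, since sensitivities may differ.

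7. Regrow and retest any isolate scored negative from inhibited, frozen or stored material before rejecting it.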